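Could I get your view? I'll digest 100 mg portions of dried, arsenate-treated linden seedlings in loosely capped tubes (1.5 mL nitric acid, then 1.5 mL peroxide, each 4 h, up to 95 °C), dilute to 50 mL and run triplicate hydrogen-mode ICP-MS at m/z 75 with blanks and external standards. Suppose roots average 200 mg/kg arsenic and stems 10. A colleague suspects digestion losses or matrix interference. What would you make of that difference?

Digesting 100 mg into 50 mL gives about 400 µg/L arsenic for roots and 20 µg/L for stems, both far above normal ICP-MS detection limits.

For digestion losses to create that gap, stems would have to lose 95% of their arsenic while roots lost none. Nitric acid and peroxide convert inorganic arsenic to nonvolatile arsenate, and volatile arsenic trichloride or arsine would require chloride-rich or reducing conditions. Loose caps at 95 °C should therefore cost very little.

Argon chloride can interfere at m/z 75, but no hydrochloric acid is added and hydrogen mode suppresses that ion. Any residual interference would inflate the stems proportionally more, narrowing the gap. Residual carbon or an acid mismatch with the standards might shift sensitivity by roughly 10–30%, largely in the same direction for both tissues, which is nowhere near twentyfold.

The difference is best read as real: the seedlings retain arsenic in or on their roots and move little into their stems, consistent with reduction to arsenite and sequestration as thiol complexes in the root. A pre-digestion spike or plant reference material would document absolute accuracy for the colleague, but is very unlikely to change that conclusion.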